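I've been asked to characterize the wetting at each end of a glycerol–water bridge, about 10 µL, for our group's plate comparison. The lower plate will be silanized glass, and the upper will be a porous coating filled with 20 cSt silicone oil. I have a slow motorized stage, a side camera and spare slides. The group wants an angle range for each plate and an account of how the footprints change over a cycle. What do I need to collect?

Normally I would take advancing and receding angles on a spare dry slide, but that underestimates the range here. Oil travels along the bridge to the glass, whichever plate is on top. Calling the glass lubricated would be wrong too. Its range becomes wider than between oil-free plates, and its angle changes steadily with gap, without plateaus. Its edge barely moves, while the infused end does most of the sliding at nearly constant angle.

So the essential job is to measure in the assembled bridge, with oil present.

First, I'll calibrate the image scale and align the camera so that both contact lines are visible. Then I'll form the bridge and slowly cycle it over the gaps the group needs.

From every frame I'll extract the gap, plus the angle through the liquid and the contact radius at each plate. I won't average the ends, since that would hide their unequal behavior. I need the radii because an angle alone won't tell me whether an edge is moving.

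Next I'll plot all four quantities against gap, marking stretching and compression separately. For the glass, I'll report the whole curve and its range, meaning maximum minus minimum, alongside the gap interval. I won't call the extremes advancing and receding angles, since there are no plateaus to justify that. I'll repeat on fresh spots to see the scatter, and cycle two oil-free slides the same way for reference.

The widening could come from an oil ridge pinning the edge, from an oil cloak lowering the surface tension, or from both, and I needn't settle that for this job. Nor can I claim better predictions than dry angles give, as that comparison hasn't been made. I'll deliver the measured angle and radius curves for each plate, and keep the dry values as the reference only.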